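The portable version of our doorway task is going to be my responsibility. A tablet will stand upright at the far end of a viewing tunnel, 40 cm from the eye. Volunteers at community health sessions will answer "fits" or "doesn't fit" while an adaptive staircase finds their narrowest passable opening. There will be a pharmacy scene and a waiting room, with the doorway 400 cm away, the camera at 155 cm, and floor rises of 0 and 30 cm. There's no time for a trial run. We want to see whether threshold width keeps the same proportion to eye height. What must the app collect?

I could simply enter 155 and 125 cm as the eye heights, but that would assume everyone feels level with the vanishing point. The tablet is still a screen seen through a tunnel. In that arrangement, perceived eye level can be considerably higher or lower, and it moves upward with the depicted floor. A 30 cm rise needn't take 30 cm off the height someone experiences. Nor can I borrow a correction factor, since even the direction of the mismatch can vary by scene.

With no pilot to justify using geometry alone, I'll measure all four conditions in every volunteer.

First, the staircases will run to completion. The volunteer will stay in the same position, the tablet will stay put, and the app will lock the doorway at 90 cm.

Next, a thin horizontal line will appear, and the volunteer will steer it with the response buttons until it seems level with their eyes. I'll average eight settings per condition, four descending from the top and four ascending from the bottom. The scenes will come in random order, along with an empty screen to pick up any general tendency to set the line high or low.

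Then the app must find h, the height of the average setting above the doorway base, converted from pixels to centimetres. The base moves with the floor, so each condition needs its own reference. Subjective eye height is H = hD/d. With D at 400 cm and d at 40 cm, that is 10h. The offset from the vanishing point gets a separate column.

Finally, I'll divide each threshold by its H and by 155 or 125 cm, keeping everything in scene centimetres. I'll compare conditions within volunteers and give confidence intervals for both ratios. Only a clearly steadier subjective ratio will count as support for scaling to experienced eye height. If neither holds steady, I'll turn to the other size cues in the two scenes.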